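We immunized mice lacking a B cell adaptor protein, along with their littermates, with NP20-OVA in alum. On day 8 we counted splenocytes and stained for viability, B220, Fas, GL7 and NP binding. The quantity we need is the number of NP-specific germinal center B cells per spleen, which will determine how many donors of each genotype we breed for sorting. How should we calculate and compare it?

Start from how the events arise. A spleen contains T live cells, of which a fraction g are germinal center (GC) B cells. A fraction p of those bind NP. The cytometer samples this population, so the number sought is N = T × g × p.

Hapten density acts strongly on p. A densely coupled carrier gives NP-specific cells such an avidity advantage that OVA-specific cells barely appear. NP dominance then has little room to rise. If the question were whether the adaptor changes competition between specificities, this could hide the answer. You would need lighter conjugates, one favoring each specificity, and stains for both.

Here, however, the quantity wanted is N. Even when p is near its ceiling, T and g remain free to vary, so halving the GC compartment halves the yield. Dense NP-OVA is suitable for that measurement.

Proceed as usual. Gate live B220+ Fas+ GL7+ cells, then NP binders, and calculate N for each mouse. Because the factors multiply, compare log N between genotypes. Report the fold difference with its confidence interval, and allow for sorting losses when planning donors.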